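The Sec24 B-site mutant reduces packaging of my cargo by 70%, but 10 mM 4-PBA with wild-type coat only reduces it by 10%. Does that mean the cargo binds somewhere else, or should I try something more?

No, your cargo could well use the B site, and I'd check your buffer first. B88 and KHM contain 110 to 160 mM acetate, which binds the same arginines as 4-PBA and could mask its effect. Also, the mutation disables every copy of the site, whereas 4-PBA binds weakly and must compete with cargo concentrated on the membrane. A 10% drop may be within blot noise.

I'd try one more round:

- Replace all acetate with chloride, including in the final membrane wash and coat stocks. For mammalian cells, use 20 mM HEPES pH 7.2, 110 mM KCl and 2 mM MgCl2. How much this helps is uncertain, so compare both buffers at equal ionic strength, with and without drug.
- Titrate wild-type Sec23/24 down to about half-maximal packaging, then test 0, 5, 10, 20 and 30 mM 4-PBA. Neutralize the stock and match sodium with NaCl.
- Include a 4-PBA-sensitive cargo, such as a p24 protein, and several that use other sites. If p24 barely responds, the assay cannot yet answer your question. If everything falls equally or ribophorin I appears, suspect nonspecific effects.

Blocking the B site also lowers vesicle yield, so normalize both drug and mutant results to the cargoes using other sites. If your 70% drop disappears, it reflected fewer vesicles. If it persists, but only p24 responds to drug, your cargo may bind more tightly or use B-site contacts that 4-PBA blocks poorly.

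The more decisive test is to mutate your cargo's export motif and measure tail binding to wild-type and mutant Sec24, again in chloride. Binding that depends on both supports direct recognition, while no binding suggests either very low affinity or a cargo receptor that uses the B site.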